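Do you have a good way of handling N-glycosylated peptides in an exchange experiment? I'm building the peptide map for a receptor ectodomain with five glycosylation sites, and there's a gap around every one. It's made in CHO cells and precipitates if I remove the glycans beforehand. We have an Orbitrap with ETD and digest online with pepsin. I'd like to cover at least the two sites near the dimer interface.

I'd leave the glycans on during labeling and remove them after the quench with an acid-active PNGase, since PNGase F is essentially inactive at pH 2.5. First, though, check whether the gaps are simply glycopeptides your search missed.

- Run an undeuterated digest with stepped HCD and oxonium-triggered ETD, searching against CHO glycans with nonspecific cleavage. If your two sites give strong signals, follow the most abundant glycoforms directly. Glycan acetamido groups retain deuterium, so compare identical glycoforms between states.
- If identification is difficult, collect the peptic peptides, neutralize them and add PNGase F. This reveals which backbones to look for, allowing for the 0.984 Da increase at each occupied site.
- If the glycopeptides are too weak, put an immobilized PNGase Rc column after the pepsin column, which merges the glycoforms into one signal. PNGase A works offline on peptides, but costs more back exchange and tolerates TCEP and guanidine poorly.

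Nearby disulfides can cause the same gaps, so try a quench giving 200 mM TCEP and 2 M urea, and check losses with a highly deuterated control. If a glycan is blocking cleavage, try nepenthesin II.

As a fallback, express with kifunensine for simpler, high-mannose glycans, then confirm that the protein stays soluble and still dimerizes.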